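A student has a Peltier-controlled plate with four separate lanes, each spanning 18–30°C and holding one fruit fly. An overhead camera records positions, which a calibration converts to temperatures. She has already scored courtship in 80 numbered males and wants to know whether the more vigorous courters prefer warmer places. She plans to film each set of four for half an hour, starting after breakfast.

**Why is the usual half-hour recording a poor choice?** It borrows group-assay timing and stretches twenty rounds beyond ten hours, during which preference rises.

**What should replace it?** She should take one photograph at three minutes. Solitary flies have settled by then, so longer filming adds little. With two minutes for reloading, all twenty rounds fit into 100 mid-afternoon minutes.

**What should she verify first?** Support for this timing is slim and her lanes differ, so she should compare readings at 3, 10 and 20 minutes for meaningful drift.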